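In the Gene Ontology, a catalogue of gene functions, "epidermis development" has been marked as absent from plants. Yet a narrower term beneath it describes real root genes. Delete every non-plant term with its descendants, and that biology disappears, because the heading was written with animals in mind.

Maize geneticists can lose a gene in a similar way. When tracing a mutation that restores pollen fertility, they may demand it in every fertile descendant. Some plants owe their fertility to new mutations elsewhere, and one such plant eliminates the right candidate. Both rules fit the typical case and discard true exceptions unexamined.

**Exercise**

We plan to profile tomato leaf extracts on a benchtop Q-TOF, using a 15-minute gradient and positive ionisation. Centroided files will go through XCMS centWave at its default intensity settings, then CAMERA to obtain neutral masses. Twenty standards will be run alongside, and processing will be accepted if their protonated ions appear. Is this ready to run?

**Solution**

Not until we ask what an automatic entry requirement excludes, since testing it on typical members reveals nothing about the rest. Here the requirement is centWave's `prefilter = c(3, 100)`, which demands three scans with intensity of at least 100. Protonated ions are the typical members, while faint adducts and fragments correspond to the root genes. As in maize, losing a little loses the answer, because CAMERA needs two related ions to infer a mass.

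On centroided TripleTOF data, this default can remove most companion ions while sparing most protonated ones. Your instrument's intensity scale may differ, so change the acceptance test. List the standards' co-eluting companions from raw spectra, start with `prefilter = c(0, 0)`, and compare with the default. Group with `groupFWHM`, relaxing any `groupCorr` cutoff that separates known pairs. Accept only settings that preserve those companions.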